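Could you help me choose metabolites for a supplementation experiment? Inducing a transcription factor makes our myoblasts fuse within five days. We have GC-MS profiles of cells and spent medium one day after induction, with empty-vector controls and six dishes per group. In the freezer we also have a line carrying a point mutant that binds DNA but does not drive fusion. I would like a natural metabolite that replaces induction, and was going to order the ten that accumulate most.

Thaw the mutant before ordering. Much of what the factor changes may be irrelevant to fusion, and the mutant helps reveal which responses those are. Confirm that it is comparably expressed and reaches the nucleus, or the comparison will mislead.

Run a small targeted experiment with baseline, empty vector, wild type and mutant together. Remove medium ingredients and changes shared with empty vector, but retain significant decreases. An exported metabolite can drop inside cells and still work when supplied, so your ten could omit it.

Compare the three lines by ANOVA and Tukey's test. Put first the metabolites for which wild type differs from both controls while mutant resembles empty vector. Other differences between wild type and mutant come second, and shared responses last.

Next, integrate each candidate's quantifier ion at its retention time in the raw medium files, with no intensity cutoff, since dilution can hide it from the software. Promote those that rise, and keep those you cannot detect.

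Test the exact leaders across doses for fusion and viability. Support for this ranking is thin, and many decreases just reflect consumption, so let those assays decide.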